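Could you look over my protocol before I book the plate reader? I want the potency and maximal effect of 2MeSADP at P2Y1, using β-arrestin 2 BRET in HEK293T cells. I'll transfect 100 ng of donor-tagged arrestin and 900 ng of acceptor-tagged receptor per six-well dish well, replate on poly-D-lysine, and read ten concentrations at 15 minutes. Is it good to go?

I'd hold off, because you are asking how a protein is regulated while making far more of it than a cell normally would. At such levels, a protein can stop responding to the things that ordinarily control it. Electrophysiologists meet this with TRPM6/TRPM7 channels, which reportedly resist inhibition by magnesium-ATP when overexpressed, although native channels are only partly protected. The reason there is unresolved.

For your receptor the reason is known. Some P2Y1 is active without ligand, and at high expression there is enough of it to recruit arrestin before you add anything. Your vehicle wells will read high, and even 10 µM 2MeSADP may add nothing detectable. You would underestimate the maximum and might have no curve to fit.

Spend the first booking on a downward titration of receptor. Leave arrestin at 100 ng and try 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor DNA, topped up with empty vector. Don't stop at equal amounts, since a narrow range may never leave the plateau. Give each transfection vehicle, 10 µM 2MeSADP and 1–10 µM of the inverse agonist MRS2500. A clear drop with MRS2500 and little rise with agonist means too much receptor. Run your ten concentrations wherever the rise is largest and repeatable.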